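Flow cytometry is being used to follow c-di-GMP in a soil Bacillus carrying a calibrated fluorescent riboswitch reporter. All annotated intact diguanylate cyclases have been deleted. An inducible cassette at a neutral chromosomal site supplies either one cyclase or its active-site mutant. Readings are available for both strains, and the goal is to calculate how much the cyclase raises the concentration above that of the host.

The customary calculation subtracts the mutant from the active strain, which assumes without testing that dead protein does nothing.

Let B be the host's pool. It can approach wild type, because sources may survive, including pseudogenes with catalytic domains downstream of premature stops. If active protein changes the pool by a and dead protein by d, the measured concentrations are:

A = B + a

I = B + d

Hence A − I = a − d. When dead protein suppresses the pool, d is negative, and the rise is overstated by up to the whole of B.

Two readings cannot determine three unknowns. Integrate an empty cassette and measure E = B, matching inducer, selection and growth phase, with empty-cassette wild type alongside. Then a = A − E and d = I − E. If only I is below the limit L, the reduction is at least E/L-fold.

If E is detectable, test candidate pseudogenes by expression and then deletion. Evidence for these effects is sparse and mixed, so verify yours by LC-MS/MS across conditions.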